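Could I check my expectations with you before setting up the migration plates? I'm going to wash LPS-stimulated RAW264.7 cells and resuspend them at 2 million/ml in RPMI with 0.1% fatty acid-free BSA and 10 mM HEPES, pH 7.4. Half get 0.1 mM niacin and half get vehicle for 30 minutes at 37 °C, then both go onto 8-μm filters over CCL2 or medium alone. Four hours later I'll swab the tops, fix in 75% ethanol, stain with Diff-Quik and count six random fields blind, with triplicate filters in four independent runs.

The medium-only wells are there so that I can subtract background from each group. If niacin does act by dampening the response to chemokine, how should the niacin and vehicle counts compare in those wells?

Those wells mostly measure how readily the cells attach, crawl and squeeze through pores unprompted, so the question is what else niacin could change. If it killed or generally slowed the cells, you would count fewer everywhere. Subtraction would not cancel that, because the loss is proportional: halving counts of 100 and 20 takes the net response from 80 to 40, which looks like specific inhibition. But mimicking such an effect requires disabling about half the cells, and 0.1 mM niacin for a few hours is very unlikely to do so. It is well tolerated at that level, and your buffer easily absorbs its acidity.

The other possibility is that the background is not entirely independent of chemokine, since LPS-stimulated macrophages make their own CCL2. Washing removes what has accumulated, although secretion will continue. That CCL2 builds up mainly above the filter, however, so it offers no gradient drawing cells downward. It could add some random movement that niacin trims, but it would have to drive much of the background crossing to separate the groups clearly, and I would expect a small effect at most.

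So the niacin and vehicle counts should be low and about equal in the medium-only wells, with the difference appearing over CCL2. Subtracting each group's own background is reasonable, and I would show the raw counts too. If niacin unexpectedly lowers both sets of wells by a similar proportion, check viability and attachment before calling the effect specific to chemotaxis.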